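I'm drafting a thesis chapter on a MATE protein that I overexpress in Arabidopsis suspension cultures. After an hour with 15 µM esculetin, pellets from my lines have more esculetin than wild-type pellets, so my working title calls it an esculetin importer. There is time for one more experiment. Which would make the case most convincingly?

Measure esculetin together with its glycosides, in the medium as well as the pellet. Cells can conjugate this compound quickly, and an exporter can leave more of it free while emptying the much larger glycoside reserve. Your title could therefore be backwards.

Feed equally dense cultures, quantify each form against appropriate standards, and add up the moles. Divide the pellet total by the pellet-plus-medium total, checking that the lines give similar overall recovery. Keep "importer" only if this proportion exceeds wild type and the medium is depleted. The reverse supports net export.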